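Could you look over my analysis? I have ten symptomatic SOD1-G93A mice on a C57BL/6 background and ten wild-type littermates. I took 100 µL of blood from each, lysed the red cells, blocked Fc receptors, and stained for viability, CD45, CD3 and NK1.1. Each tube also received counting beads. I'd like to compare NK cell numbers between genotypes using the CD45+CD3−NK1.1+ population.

Your gate suits these samples. It becomes unreliable in the diseased spinal cord of this model, where microglia and F4/80+ myeloid cells can carry NK1.1 and be counted as NK cells. You sampled blood, which has no microglia or cord macrophages, and the problem has not been shown there. Go ahead with the standard analysis.

1. Select live CD45+ singlets with lymphocyte scatter.
2. Gate CD3−NK1.1+ cells, setting the boundary with a fluorescence-minus-one control. Keep CD3+NK1.1+ cells separate as presumptive NKT cells.
3. Calculate cells per microliter as (NK events ÷ bead events) × (beads added ÷ 100 µL).
4. Compare genotypes with one value per mouse, and give the difference with its confidence interval. Report the percentage of CD45+ cells too, remembering that it shifts when other leukocytes change.

Describe the result as circulating NK cells and state the gate. Laboratories disagree about what happens in the cord, so if you later collect that tissue, check the lineage of its NK1.1+ cells for yourself.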